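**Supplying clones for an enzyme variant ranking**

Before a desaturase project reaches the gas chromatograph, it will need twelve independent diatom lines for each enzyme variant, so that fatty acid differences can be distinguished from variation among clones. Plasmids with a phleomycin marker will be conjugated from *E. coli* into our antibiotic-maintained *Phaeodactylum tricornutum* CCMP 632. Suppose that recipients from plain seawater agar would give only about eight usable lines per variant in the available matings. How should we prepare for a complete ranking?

Each line in the final ranking descends from a diatom that grew on a plate, received a plasmid and survived selection. The first of those stages strongly affects the total. In antibiotic-maintained CCMP 632, four days of growth with 5% LB broth more than doubles the harvest and also the colonies per cell mated. Adding broth only for mating misses both gains, and repeated injections of one extract cannot replace missing independent lines.

1. **Include 5% LB in both growth and mating plates.** Use half-strength L1 seawater medium with 1% agar. This is the decisive change, and it should lift the supposed eight lines to roughly sixteen or more, with some variation among plasmids.
2. **Grow recipients on these plates for four days.** Use 18°C and a 14-hour light period. The benefit comes from this growth before mating.
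3. **Adjust the harvest to 5 × 10⁸ cells/mL.** A shared suspension gives all variants the same starting material.
4. **Prepare each donor.** It must carry the variant plasmid and pTA-MOB, which supplies the transfer machinery. Concentrate 50 mL at an OD600 of 0.8–1.0 into 600 µL SOC medium.
5. **Mate 200 µL of donor with 200 µL of recipients.** Spread them on a fresh plate to bring the cells into contact, and incubate at 30°C for 90 minutes without light.
6. **Wait two days under growth conditions.** In 12-well matings of this strain, the second day roughly triples the colonies, whereas skipping recovery leaves nearly none.
7. **Select without LB, which can feed bacteria.** Resuspend in L1 and plate portions on half-strength L1 agar with 20 µg/mL phleomycin for 7–10 days.
8. **Pick spare colonies, since some may fail verification.** Confirm the constructs, then expand twelve lines per variant for fatty acid analysis.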